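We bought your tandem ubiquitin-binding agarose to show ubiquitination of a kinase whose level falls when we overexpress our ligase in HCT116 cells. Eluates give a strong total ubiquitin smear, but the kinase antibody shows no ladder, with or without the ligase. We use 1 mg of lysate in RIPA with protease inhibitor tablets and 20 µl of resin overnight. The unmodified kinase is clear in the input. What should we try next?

The likeliest explanation is that the ubiquitinated kinase is degraded before you harvest. Try 10 µM MG132 for four to six hours before lysis, if you aren't already. Your strong smear shows that the resin is capturing ubiquitin, and recovery of the kinase in the input would support proteasomal turnover. For a receptor kinase, also try 100 nM bafilomycin A1, since it may go to lysosomes.

Next is chain removal in the lysate, because standard inhibitor tablets do not adequately block deubiquitinases. Add 10 to 20 mM fresh N-ethylmaleimide and 1 to 5 mM EDTA, keep everything cold, and shorten binding to two hours. MG132 increases competition for the resin, so use about 40 µl per mg and check the flow-through for leftover conjugates.

Detection could also be limiting, as a small modified fraction spreads over much of the lane and chains can mask the epitope. Split the washed beads and treat half with about 1 µM USP2 catalytic domain for an hour at 37°C, in buffer with DTT and no N-ethylmaleimide. Add sample buffer directly to both halves so that you keep any released kinase. A band that appears or strengthens at the normal size after digestion shows that ubiquitinated kinase was captured.

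I would combine these in one experiment, comparing vector and ligase, each with and without MG132, plus an inactive ligase if you have one. Use a gradient gel and wet transfer, and probe the whole lane. An unshifted band without digestion may just be kinase sticking to the resin or to another captured protein.

If that is still blank, coexpress His-ubiquitin with tagged kinase, purify on nickel resin in 6 M guanidine, and blot for the kinase tag. If neither inhibitor restores the kinase, check its mRNA, because the ligase may be lowering it indirectly.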